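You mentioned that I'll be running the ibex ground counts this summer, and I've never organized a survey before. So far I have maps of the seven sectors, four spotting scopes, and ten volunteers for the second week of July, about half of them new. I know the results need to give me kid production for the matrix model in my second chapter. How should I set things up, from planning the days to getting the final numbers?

I'd run five pairs, each with one experienced observer, and aim for three complete counts. Allow one training day, then two mornings per count, dropping the third if the weather turns. Borrow a fifth scope, or use four teams. Count adjoining sectors simultaneously, splitting the two days along a boundary ibex rarely cross.

Beforehand, scout and map fixed viewpoints, and arrange radios, check-in times and a thunderstorm turnaround rule. On the training day, have everyone classify the same animals until they agree, especially on yearlings versus adult females.

Observe from first light for three to four hours. Use one datasheet row per group, recording time, location, movement direction, visibility, and numbers of kids, yearlings, adult females, males and unclassified animals. Watch female groups for at least ten minutes, because bedded kids are easily missed. Remove duplicates together that afternoon.

For the final ratio, R, divide total kids by adult females plus all yearlings, since even trained observers can mistake yearlings of either sex for adult females. Bootstrap groups within each count for an interval. Repeat counts see the same animals, so don't treat them as independent females.

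In a female-only matrix, female kids are 0.5 × R × (females aged two and up + 2 × yearling females), all in the same July. Yearlings have no kids, but the model must match your denominator or it will predict too few. The 2 restores yearling males, assuming you encounter both sexes equally. July kids have already survived their first weeks, so run kid survival from July to July to avoid counting those deaths twice.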